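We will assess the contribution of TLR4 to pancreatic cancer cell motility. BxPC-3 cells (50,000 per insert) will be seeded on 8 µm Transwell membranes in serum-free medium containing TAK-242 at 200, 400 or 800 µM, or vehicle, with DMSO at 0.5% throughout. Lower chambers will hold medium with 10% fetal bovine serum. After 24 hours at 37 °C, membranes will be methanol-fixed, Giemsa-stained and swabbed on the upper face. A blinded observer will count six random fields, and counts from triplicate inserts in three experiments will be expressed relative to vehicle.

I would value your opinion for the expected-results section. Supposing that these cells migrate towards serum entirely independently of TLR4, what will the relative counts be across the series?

The obvious expectation is that, if migration does not need TLR4, a TLR4 inhibitor will leave counts near 100% of vehicle at every dose. Matched DMSO and blinded counting would support that comparison.

However, this requires TAK-242 to act only on TLR4. It blocks TLR4 signaling at nanomolar to low micromolar concentrations and is commonly used at about 1–10 µM. Your lowest dose is twenty times the top of that range. The compound is also an electrophile that binds cysteine covalently, so at 200–800 µM it is likely to react with other proteins and glutathione. Over 24 hours, in cells seeded without serum, that should impair attachment, movement and survival. It may also precipitate at the higher doses. Dead or sick cells fail to cross the membrane, and a Giemsa count of the underside cannot distinguish this from specific inhibition of motility.

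To test TLR4, use roughly 0.1–10 µM, measure viability under matching conditions, confirm that an LPS response is blocked, and compare with TLR4 knockdown or knockout.

With the design as written, expect counts below vehicle even though TLR4 plays no part, probably already reduced at 200 µM and falling further, possibly to near zero at 800 µM. The exact percentages cannot be predicted, and limited solubility could flatten the curve, but the decline would reflect toxicity and off-target effects.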